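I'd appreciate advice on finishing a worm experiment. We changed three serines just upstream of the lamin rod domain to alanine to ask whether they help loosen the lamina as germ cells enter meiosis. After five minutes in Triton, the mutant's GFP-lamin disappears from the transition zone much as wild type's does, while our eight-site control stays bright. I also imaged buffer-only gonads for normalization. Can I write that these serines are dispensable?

First make those buffer-only gonads a main readout. Leftover phosphorylation may let Triton strip lamin even when its normal shift to the nuclear interior has failed.

On single equatorial confocal planes, divide each nucleus's mean rim intensity by its mean interior intensity, subtracting background from both. For each gonad, divide the average transition-zone ratio by the average mitotic ratio, then compare genotypes with gonads as replicates.

Wild type should score below 1. If your mutant sits closer to 1, the serines contribute despite normal extraction. No cutoff is established, so judge the difference against your own gonad-to-gonad variation.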